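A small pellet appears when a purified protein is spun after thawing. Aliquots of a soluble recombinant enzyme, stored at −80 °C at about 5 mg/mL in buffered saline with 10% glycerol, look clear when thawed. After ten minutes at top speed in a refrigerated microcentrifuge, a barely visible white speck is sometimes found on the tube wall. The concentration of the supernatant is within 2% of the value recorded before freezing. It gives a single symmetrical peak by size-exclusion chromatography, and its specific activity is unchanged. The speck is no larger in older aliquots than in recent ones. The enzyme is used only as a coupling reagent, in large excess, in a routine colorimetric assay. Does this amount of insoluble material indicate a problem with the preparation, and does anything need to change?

No, the preparation is fine, and nothing needs to change. A barely visible speck is common after thawing and is usually a trace of protein denatured at ice or air surfaces. The concentration is within ordinary measurement error, the chromatography and specific activity show that the soluble enzyme is intact, and the similarity of old and new aliquots argues against deterioration in storage. A loss this small will not affect a coupling enzyme used in large excess.

Continue to thaw aliquots promptly, mix gently, spin and transfer the supernatant to a fresh tube, which keeps light-scattering particles out of the assay. The matter is worth revisiting only if aliquots turn cloudy, the concentration or activity starts to fall, or the assay controls drift. In that event, double the coupling enzyme in one reaction. An unchanged rate confirms that it is still in excess.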